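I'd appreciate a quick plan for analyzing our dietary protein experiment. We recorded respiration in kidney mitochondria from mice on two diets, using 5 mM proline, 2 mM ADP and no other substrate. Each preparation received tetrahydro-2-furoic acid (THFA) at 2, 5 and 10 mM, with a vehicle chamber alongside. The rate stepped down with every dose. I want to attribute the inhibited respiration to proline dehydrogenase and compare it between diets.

You can proceed as intended. Kidney experiments can mislead when the inhibitor is S-5-oxo, which at 10 mM curbs proline respiration in mouse liver but has almost no effect in kidney, making an active enzyme look irrelevant. You used THFA, which acts in both organs, and your graded response is what proline dehydrogenase dependence should look like.

1. Extract the steady oxygen consumption rate at each dose, correct for background, and express it per milligram of mitochondrial protein.
2. Subtract each THFA rate from the vehicle rate at the same time point. This gives THFA-sensitive respiration while allowing for drift.
3. Plot that difference against dose for every mouse.
4. Compare diets using the 10 mM value, with the mouse as the unit of replication. Report the group difference and its confidence interval.

Proline competes with THFA, so your use of one proline concentration throughout keeps the groups comparable. Label the outcome as THFA-sensitive respiration, since some enzyme activity may survive the highest dose. There is no need to repeat the work with the newer inhibitor.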